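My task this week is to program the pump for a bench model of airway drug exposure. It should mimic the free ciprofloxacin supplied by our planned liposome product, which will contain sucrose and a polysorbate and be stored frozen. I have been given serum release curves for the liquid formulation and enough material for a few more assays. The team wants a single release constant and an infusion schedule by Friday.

One constant from the liquid curves would give too little drug at the start and feed the rest too quickly. I need thawed material.

First, which polysorbate do they mean? Polysorbate 80 agglomerates these vesicles on freezing even with sucrose, leaving nothing worth modeling. Polysorbate 20 should work, as should Brij 30. I'll freeze the actual recipe and reject it if deposits or increasing haze appear within thirty minutes of thawing.

A compatible surfactant mainly frees drug up front. The remainder crystallizes, so I expect it to emerge at about half the unfrozen rate. That is a rough in vitro figure, which I'll check by comparing 100 × (R30 − R0)/(100 − R0) for freshly thawed and unfrozen samples, R being percent free at zero or thirty minutes in serum.

The pump therefore needs a bolus of B percent, equal to the thawed R0, then a slow feed. Cumulative delivery will follow B + (1 − B/100) × F(t), with F(t) the percent released by a surfactant-free frozen control. If the thawed product's measured curve disagrees, I'll program that curve instead.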